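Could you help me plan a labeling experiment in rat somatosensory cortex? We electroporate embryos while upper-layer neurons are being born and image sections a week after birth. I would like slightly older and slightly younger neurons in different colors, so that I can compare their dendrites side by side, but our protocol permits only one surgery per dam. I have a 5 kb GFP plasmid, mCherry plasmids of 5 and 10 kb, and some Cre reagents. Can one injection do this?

It probably can. Pair the 5 kb GFP with the 10 kb mCherry, because two plasmids of equal length would mostly label the same cells.

Expect the younger, more superficial neurons to carry both colors, with an older, green-only fringe below. You might predict that the large plasmid would dilute out and mark only the oldest cells, but that would assign your cohorts backward. Tissue seems to sieve DNA like a gel. Small plasmids reach cells already leaving the ventricle, while large ones mainly enter cells at its surface, whose later-born offspring settle nearest the pia.

1. Run both preparations uncut on a gel and handle the stocks cold. The GFP plasmid should be well supercoiled, since relaxation could slow it and shrink the separation.
2. Match molarity by scaling concentration to length. Use 1 µg/µL GFP and 2 µg/µL mCherry, which stays below the ceiling of about 4 µg/µL and preserves the mobility difference.
3. If red is too faint, or you need distinct colors, use a small Cre-switchable two-color reporter at about 2 µg/µL with a larger Cre plasmid at 15–25 ng/µL. Switched cells should lie higher. Titrate each Cre stock toward equal color counts, comparing doses between hemispheres. Around 150 ng/µL can erase the unswitched color and dim the other.
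4. Measure every soma's distance from the pia and compare populations within each brain, since field strength and embryo age vary. Each rat is one replicate.
5. Confirm that the two 5 kb plasmids co-express without an offset. Also swap fluorophores in the unequal pair, because deep cells tend to be dimmer.

In mice, expect overlapping bands with means a few tens of micrometers apart. That estimate rests on little evidence, and no formula converts length into distance, so measure the offset in a rat pilot before tracing dendrites.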